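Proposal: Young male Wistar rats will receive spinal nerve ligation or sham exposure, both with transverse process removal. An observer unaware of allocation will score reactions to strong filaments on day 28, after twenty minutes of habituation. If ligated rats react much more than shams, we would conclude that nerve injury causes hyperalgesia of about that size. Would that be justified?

Review: Observer expectation is the usual complaint, but your scoring is blinded.

An operated baseline invites another, since a comparator that provokes the measured response conceals part of the effect. Artificial saliva can do this in oral cell cultures by raising an inflammatory signal unaided. Likewise, two-week shams can remain hyperalgesic despite normal thresholds and weight bearing. Evidence across labs is mixed, so at that stage you would check their change in area under a graded, above-threshold response curve against naive rats.

Such masking requires the surgical effect to persist until testing. In rats of this age, sex and strain, it fades below detection by four weeks, which is your endpoint. Your reading would be justified, so keep the sham comparison as proposed.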